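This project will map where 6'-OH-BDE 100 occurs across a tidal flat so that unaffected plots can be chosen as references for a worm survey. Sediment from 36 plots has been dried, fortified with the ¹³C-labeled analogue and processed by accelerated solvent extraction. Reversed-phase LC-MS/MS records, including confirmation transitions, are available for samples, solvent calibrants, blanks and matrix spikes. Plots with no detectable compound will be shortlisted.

Most analysts would begin by screening at the calibrant's retention time. That could shortlist contaminated plots, because extraction enhances conversion of both isotopic forms into an unidentified OH-pentaBDE eluting just before the parent. We will therefore proceed as follows.

1. We will establish the product's offset by comparing matrix spikes with calibrants, then locate both peaks in each injection's labeled channel.
2. Native peaks will require coelution with the label and a confirmation transition. Other isomers will be excluded.
3. All injections will use R = summed native parent and product areas/summed labeled parent and product areas.
4. Concentration will equal [(R − b)/a] × M/W, with calibration slope a, intercept b, label mass M and dry mass W.
5. Plots showing only confirmed product will be flagged and withheld from the shortlist.

The extent of conversion is not established, and similar response of the two forms is unverified. We will compare product fractions between channels and report summed label and native spike recoveries. Nondetects with poor recovery will not qualify a plot.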